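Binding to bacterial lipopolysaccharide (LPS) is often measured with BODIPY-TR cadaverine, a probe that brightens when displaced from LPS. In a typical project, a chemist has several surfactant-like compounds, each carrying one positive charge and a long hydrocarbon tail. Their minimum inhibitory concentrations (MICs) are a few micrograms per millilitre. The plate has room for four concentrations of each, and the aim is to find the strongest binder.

The fluorescence reflects both probe release and any later quenching. Such compounds can release much of the probe at a quarter of their MIC, yet the signal can fall from about twice the MIC, even below their critical micelle concentration. Mixed compound–LPS micelles probably quench the probe again, which LPS-free controls would miss. Dosing high can therefore understate binding. Use one eighth, one quarter, one half and one times the MIC, and compare rising responses at matched molar concentrations. Evidence for this window is limited, so locate the peak first by titrating with LPS present.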